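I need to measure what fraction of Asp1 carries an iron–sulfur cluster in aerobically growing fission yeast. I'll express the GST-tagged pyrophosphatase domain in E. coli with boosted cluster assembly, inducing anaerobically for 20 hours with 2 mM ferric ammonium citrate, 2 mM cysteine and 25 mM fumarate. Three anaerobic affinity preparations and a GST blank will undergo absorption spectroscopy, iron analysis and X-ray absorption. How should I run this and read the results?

Consider what your protein experiences. It is made as an overexpressed fragment in a bacterium with boosted cluster assembly, abundant iron and cysteine, and no oxygen for 20 hours. In aerobic fission yeast, full-length Asp1 must obtain a cluster from the cytosolic assembly machinery, compete with other clients and keep it despite oxygen and peroxide. Those differences determine occupancy, so the bacterial protein could be well loaded while the native protein is almost empty. The GST blank only excludes background from the tag and purification, and anaerobic handling only preserves what the bacteria put in.

Your three preparations can establish that the domain can bind a cluster, and help identify its type and ligands. Add acid-labile sulfide measurements, and keep the material as a spectroscopic standard. Its occupancy is not an estimate, or even a strict upper limit, for yeast.

For the fraction you need, tag full-length Asp1 at its own locus, confirm that it functions, and grow the cells aerobically in your medium of interest. Filter and freeze them quickly, since a waiting pellet goes anoxic and could change its cluster loading. Then lyse and purify rapidly under anaerobic conditions, so that exposed clusters survive. Native amounts will probably be too small for X-ray absorption, so use steady-state iron-55 labelling of known specific activity, or ICP-MS at larger scale, with quantitative measurement of Asp1. Include untagged and cysteine-mutant strains, and ideally one depleted of cytosolic cluster assembly. Spike loaded recombinant protein into a parallel lysate to estimate losses.

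Occupancy is then the background-corrected iron per Asp1 divided by iron per cluster, which is two for a [2Fe–2S] centre. Background-level iron with good spike recovery would mean little or no cluster in aerobic yeast, however brown the bacterial preparations are.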